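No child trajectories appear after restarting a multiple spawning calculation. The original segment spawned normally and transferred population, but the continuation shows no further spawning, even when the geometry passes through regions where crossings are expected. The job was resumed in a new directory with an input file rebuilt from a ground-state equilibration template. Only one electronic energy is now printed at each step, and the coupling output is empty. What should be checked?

The rebuilt input is almost certainly requesting only one electronic state, inherited from the ground-state template. With one state there are no couplings to calculate and nothing to spawn onto, which explains all three symptoms. Changing the spawning threshold won't help.

Compare the new input with the original using diff, for both the dynamics and the electronic structure files. Check the number of states in each (NumStates in Control.dat, if this is FMS90), the number of roots and the state-averaging weights, the method and active space, and whether nonadiabatic couplings are requested. The template may also have brought in a thermostat, a different time step or a plain molecular dynamics run type. The safest fix is to copy the original inputs and change only the restart flag and end time.

Then check that the job really restarted. Its first step should have the same time, number of basis functions, state labels and populations as the end of the original segment. If it begins at time zero or with a single trajectory, the restart flag is off or the checkpoint wasn't found in the new directory. Copy over the orbital or wavefunction files too, because a fresh guess can converge to a different active space.

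Discard the continuation, since it had no way to transfer population and probably ran on the ground-state surface. Resume from the last checkpoint of the original segment, working on a copy, as the faulty job may have overwritten the one in its own directory.

Before resubmitting, run 10 to 20 steps and confirm that all the state energies are printed, the couplings are nonzero, and the energies and populations are continuous across the join. If an earlier checkpoint exists, restarting just before a known spawn and reproducing it is an even better test. If no good checkpoint survives, rerun that initial condition from the start with the original input and seed, because geometries and velocities alone won't restore the amplitudes and phases.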